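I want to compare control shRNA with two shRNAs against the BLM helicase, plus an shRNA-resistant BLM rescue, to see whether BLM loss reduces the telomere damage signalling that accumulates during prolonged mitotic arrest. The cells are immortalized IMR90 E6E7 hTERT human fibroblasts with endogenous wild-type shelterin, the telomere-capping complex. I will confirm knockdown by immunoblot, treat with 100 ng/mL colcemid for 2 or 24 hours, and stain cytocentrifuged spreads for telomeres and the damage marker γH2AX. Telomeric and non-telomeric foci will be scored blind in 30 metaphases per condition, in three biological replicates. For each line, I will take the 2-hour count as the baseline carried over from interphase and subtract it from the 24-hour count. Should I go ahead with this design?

BLM loss causes replication stress and fragile telomeres, so could damage inherited from interphase disguise a reduction during arrest? Suppose control cells rise from one telomeric focus to ten, while depleted cells rise from three to six. Subtraction gives nine against three, which is the comparison wanted. With 184 chromatid ends in a diploid metaphase, a modestly raised baseline is far from any ceiling, and the non-telomeric counts would expose a general change in γH2AX signalling.

Will these cells produce a signal to reduce? E6 and E7 disable p53 and Rb, helping cells keep entering mitosis despite knockdown, while colcemid still engages the spindle checkpoint. Telomerase maintains length, but deprotection during arrest comes from loosening of the cap and does not require short telomeres. With wild-type shelterin, I expect few foci at two hours and a clear increase by twenty-four.

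What about time actually spent in arrest? Cells enter mitosis throughout treatment, so the later sample mixes short and long arrests. Would slower growth skew that mixture? A steady but lower entry rate gives fewer metaphases with much the same spread of arrest times, and the score is per metaphase. A serious bias would need a substantial change in entry timing or survival under arrest, and nothing here gives me reason to expect that.

Is the sampling enough to attribute a difference to BLM? If the cell-to-cell standard deviation were five foci, thirty metaphases would give a standard error near 0.9, and subtracting a low, tight baseline would add little. Three biological replicates should then reveal a substantial reduction. Two hairpins are unlikely to share an off-target effect, the resistant rescue tests that directly, and blind scoring protects the counts from expectation.

I am fairly confident that the design can answer the question, since the existing controls cover the plausible alternative explanations. You should run the experiment as planned.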